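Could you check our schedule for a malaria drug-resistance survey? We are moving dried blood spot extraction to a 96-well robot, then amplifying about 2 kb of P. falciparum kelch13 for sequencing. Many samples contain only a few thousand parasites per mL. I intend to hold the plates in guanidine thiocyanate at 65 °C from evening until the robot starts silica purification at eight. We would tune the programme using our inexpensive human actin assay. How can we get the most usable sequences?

Change the schedule so that lysis lasts two hours and purification follows immediately. Overnight heating can leave too little parasite DNA to detect even with a short amplicon, while actin improves. Tuning on actin could thus steer you towards empty kelch13 reactions.

Leave the punches dry in their plates overnight. Add buffer in the morning, shake at 65 °C, and have the robot bind, wash and elute with no waiting step. One hour suits short qPCR targets, but the long kelch13 product benefits from the second hour. Stagger plates so that none queues in hot buffer.

Before using survey material, test each programme against a manual two-hour extraction, with at least three low-density spots and duplicate reactions. Estimate relative recovery from parasite 18S as 2^(manual Ct − robot Ct), assuming efficient amplification. Then confirm with kelch13 itself, since short products may not predict long ones. This pilot matters because the timing advice rests on one laboratory's cultured parasites.

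Put a weak parasite-positive spot and a blank on each plate. If the positive drops out, repeat the failed samples however good their actin looks.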